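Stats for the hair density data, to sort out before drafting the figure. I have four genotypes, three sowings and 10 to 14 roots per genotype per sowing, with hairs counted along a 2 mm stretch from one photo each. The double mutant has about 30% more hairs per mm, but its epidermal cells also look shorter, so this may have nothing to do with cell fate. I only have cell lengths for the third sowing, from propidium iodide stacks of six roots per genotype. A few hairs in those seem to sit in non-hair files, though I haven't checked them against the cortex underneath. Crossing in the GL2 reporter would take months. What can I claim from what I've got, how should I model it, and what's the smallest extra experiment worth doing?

You can claim that the double mutant has about 30% more hairs per mm, but not that cell fate has changed. Cells about 23% shorter would explain the entire increase, and the apparently ectopic hairs need their positions confirmed.

Model counts per root with a negative binomial regression, or Poisson if they aren't overdispersed, using genotype and sowing as fixed effects. If your genotypes are wild type, two singles and the double, fit the two loci and their interaction. Report ratios with 95% intervals, plot roots coloured by sowing, and check that the effect holds in all three.

For sowing three, multiply hairs per mm by mean hair cell length in mm for each genotype. If the excess disappears, shorter cells are enough to explain it. Treat that as provisional with six roots, and don't apply those lengths to the other sowings.

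Before growing anything, reslice your stacks into cross sections in Fiji. Cells touching two cortical cells are in the H position, and those touching one are N. Score the fraction bearing hairs in each, blind.

The smallest worthwhile experiment is two more sowings stained with propidium iodide, with six to eight roots per genotype. Record length and hair presence for about 20 cells per position per root, and fit a binomial model with root as a random effect. More hairs in N positions would demonstrate ectopic hair formation without the GL2 cross.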